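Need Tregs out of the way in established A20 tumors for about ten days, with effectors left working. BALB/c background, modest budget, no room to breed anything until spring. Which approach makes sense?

I'd use a depleting anti-CD25 antibody that doesn't block IL-2, in a mouse IgG2a format. Recombinant versions derived from 7D4 work in ordinary BALB/c mice and leave effectors their IL-2 signal. Check the format when ordering, because the original 7D4 is a rat IgM. Standard PC61 is cheaper, but it depletes poorly inside established tumors and blocks IL-2 signaling.

Randomize when tumors reach 50 to 100 mm³, and start with 200 µg intraperitoneally, repeated on day 5, against a matched isotype. Stain your A20 for CD25 first, with Fc block, since direct antibody binding would confound any tumor response.

Pilot with three mice per arm at each of days 3 and 10. Count Foxp3-positive CD4 cells, conventional CD4 cells and CD8 cells in tumor and draining node, and check IFN-γ after restimulation. Don't identify Tregs by CD25, which can be masked, or rely on blood, which can overstate depletion. I'd proceed with roughly 70% fewer Tregs per gram of tumor and preserved effectors. If Tregs rebound early, dose every three days, although CD25-low cells will persist.

If that antibody is too expensive, try anti-CTLA-4 9D9 as mouse IgG2a, at 100 to 200 µg every three days for three doses. It preferentially removes tumor Tregs, but also blocks a checkpoint, so you couldn't credit Treg loss alone. I'd skip low-dose cyclophosphamide because it acts directly on A20.

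For stronger mechanistic evidence, ask whether a collaborator can spare adult BALB/c DEREG mice. About 0.5 to 1 µg of diphtheria toxin on two consecutive days, repeated a week later, gives deep initial depletion, though resistant Tregs emerge. Include toxin-treated wild-type littermates and monitor weight. Otherwise, make that your confirmation experiment in spring.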